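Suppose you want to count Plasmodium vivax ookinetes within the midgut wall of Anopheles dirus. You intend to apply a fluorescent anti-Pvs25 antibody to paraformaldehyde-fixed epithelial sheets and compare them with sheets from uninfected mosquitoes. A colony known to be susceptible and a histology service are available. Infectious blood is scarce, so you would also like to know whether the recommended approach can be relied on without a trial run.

**1. Would dark sheets prove that nothing invaded?**

No. In P. falciparum, anti-Pfs25 antibody 32F71 misses ookinetes in paraformaldehyde-fixed sheets, even in heavy infections. Uninfected guts look identical and cannot expose the error. The evidence is narrow and the cause undecided, so your antibody may or may not share the problem.

**2. How would you find out?**

Run susceptible, infected mosquitoes and uninfected controls through your exact protocol during your species' invasion period. Save some infected mosquitoes for oocyst counts. Labelled ookinetes within the epithelium, with clean controls, are a pass. Dark sheets despite abundant oocysts are a failure. If neither stage appears, repeat the feed.

**3. What can you rely on without a trial?**

You can rely on that control logic, and on Giemsa-stained serial sections being independent of antibody binding. Cut whole guts at 2 µm and read every section at 400× and 1000×, counting each parasite once and noting its position. Sampling times need confirming for P. vivax, and any sheet stain needs testing, including one with another fixative. Start with sections and test the antibody on the same feed.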